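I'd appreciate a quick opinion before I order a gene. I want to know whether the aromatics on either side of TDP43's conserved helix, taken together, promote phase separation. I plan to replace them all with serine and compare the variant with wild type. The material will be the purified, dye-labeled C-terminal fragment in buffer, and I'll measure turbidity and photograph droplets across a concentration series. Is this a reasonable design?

Yes. Replacing all those aromatics misleads when lost reporter splicing in human cells is blamed on lost droplets, because the two tryptophans also contribute to splicing separately. You are measuring phase separation itself, with an isolated fragment in buffer, so no splicing role of those residues enters your result, whatever its mechanism.

Prepare matching concentration series in the same buffer, at the same temperature. Read turbidity and image after equal incubation times, then compare the lowest concentrations that give droplets. A higher threshold for the variant means the aromatics collectively promote phase separation. Order the fully substituted gene.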